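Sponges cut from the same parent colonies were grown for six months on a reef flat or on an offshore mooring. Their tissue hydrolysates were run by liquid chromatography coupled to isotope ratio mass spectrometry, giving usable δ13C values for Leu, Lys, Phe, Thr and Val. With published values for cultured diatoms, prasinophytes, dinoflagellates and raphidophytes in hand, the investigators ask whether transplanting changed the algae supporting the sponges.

Write an alga's value for amino acid i as x(i) = b + f(i), where b is its carbon baseline and f(i) is its group's biosynthetic offset. Essential amino acids obtained from food pass into animals nearly unchanged.

Subtracting the sample's mean over panel P cancels b:

c(i) = x(i) − mean of x over P = f(i) − mean of f over P.

The fingerprint therefore depends on P. If two groups differ mainly in one offset relative to the rest, omitting that measurement makes their fingerprints nearly equal, whatever the instrument. Dropping a column after centring is harmless, because the values sum to zero.

Isoleucine, absent here, plays that role for diatoms and prasinophytes, whereas lysine can be spared. This is known from one library, so verify it. Fit linear discriminants to the cultures with and without Ile, recentring each time, and compare cross-validated confusion for that pair.

If they merge, a switch between them after transplanting would be invisible. Measure Ile, pool the pair, or compare individual centred values between sites without naming sources.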